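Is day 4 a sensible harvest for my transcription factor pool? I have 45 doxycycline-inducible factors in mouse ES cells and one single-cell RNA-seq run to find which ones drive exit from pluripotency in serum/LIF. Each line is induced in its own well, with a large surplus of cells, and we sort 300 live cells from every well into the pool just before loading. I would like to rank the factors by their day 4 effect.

Keep day 4, and compare each factor's cells with matched controls. A late harvest causes trouble when lines grow together. Potent factors change expression within 12–24 hours, then their cells divide more slowly, die more often, and become too scarce to test among their multiplying neighbors. Such screens need a first harvest at about 24 hours. Your lines grow separately and each contributes 300 live cells, so slow growth cannot shrink a factor's share of the run. Go ahead with your ranking as planned.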